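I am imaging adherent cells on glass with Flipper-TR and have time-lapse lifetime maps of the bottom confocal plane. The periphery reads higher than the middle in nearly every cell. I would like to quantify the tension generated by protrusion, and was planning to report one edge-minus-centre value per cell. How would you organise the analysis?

That value would overstate protrusive tension. Glass-adhered membrane reads about 0.25 ns shorter than free membrane, so membrane curving upward at the outline creates a 1–2 µm high-lifetime rim, even at still or retracting edges.

Instead, plot lifetime inward from advancing edges to at least 10 µm. Subtract, distance by distance, the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Look for a roughly linear decline beyond the rim. Without that control, exclude the outer 2 µm when fitting slopes.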